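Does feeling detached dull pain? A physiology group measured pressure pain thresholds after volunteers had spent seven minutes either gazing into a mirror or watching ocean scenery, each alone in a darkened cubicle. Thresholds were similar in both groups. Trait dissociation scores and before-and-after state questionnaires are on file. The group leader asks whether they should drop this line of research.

Passively watching nature footage alone in dim light itself raises depersonalization/derealization (DPDR) in people with average or high trait dissociation.

**Do similar thresholds justify stopping?** No. Both groups may have become detached, concealing an effect on pain.

**What should the team examine first?** They should estimate the ocean group's DPDR change at low, average, and high trait scores. A rise makes the null result inconclusive.

**What would support a decision?** They should rerun with controls reading a factual article under identical conditions. Reading can increase absorption and is only lightly tested, so they must confirm that its DPDR stays flat.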